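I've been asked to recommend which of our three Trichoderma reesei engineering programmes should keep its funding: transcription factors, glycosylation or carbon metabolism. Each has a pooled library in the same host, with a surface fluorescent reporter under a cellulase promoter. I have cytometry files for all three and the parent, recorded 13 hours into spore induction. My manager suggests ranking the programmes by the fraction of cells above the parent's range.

That ranking could favour transcription factors simply because they act early. Glycosylation and metabolism probably constrain production only when lots of protein is leaving the cell. A flat profile at 13 hours therefore gives me no grounds to close either programme.

I need a reading from mature, secreting cultures. I'll grow each library and the parent on glucose for a day, then on 2% microcrystalline cellulose for 72 hours. To get that material through the instrument, I'll make protoplasts at 30 °C with 10 mg/mL lysing enzymes and 1 mg/mL cellulase, protected by 1 M sorbitol, and filter them. The reporter should still be readable without the wall.

I'll sort cells beyond the parent, expecting around a third to regenerate. Any library lacking a tail gets a later harvest.

My recommendation will rest on day-five flask endoglucanase relative to mycelial protein, with a marker-matched control. The timing argument is plausible but unconfirmed, and I don't know how much the sort enriches, so I'll assay random transformants from every programme too.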